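Collagen IV staining is meant to outline brain vessels so that their coverage by astrocytes can be measured. In fixed rat tissue, it often misses the most heavily wrapped segments, possibly because the antibody is kept out. Coverage then reads low.

Chemical probing of a transporter's inward-facing cysteine can also read low. Even abundant reagent gives only partial inhibition when too little crosses the cell membrane, and more detergent is needed. In each case, access may set the result.

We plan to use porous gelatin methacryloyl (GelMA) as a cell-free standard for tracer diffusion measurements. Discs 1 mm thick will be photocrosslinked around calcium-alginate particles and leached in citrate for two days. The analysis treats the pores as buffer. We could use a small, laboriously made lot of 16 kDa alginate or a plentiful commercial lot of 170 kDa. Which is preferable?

Anything cast inside a continuous matrix must cross it to leave, and bulky molecules cross poorly. GelMA stands in for the wrapping or membrane, with alginate heading out. Long chains probably stay behind and could slow the tracer, giving a falsely low reference value. Loosening the barrier would alter the standard itself.

Use the 16 kDa lot. Citrate removes crosslinks without guaranteeing that chains depart, and 170 kDa alginate can remain after two days. Experience elsewhere is mixed, so verify clearance.

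1. To replenish the lot, stir 20 mg/mL alginate, covered, at 80 °C for three days.
2. Dialyze against water at a 3.5 kDa cutoff and freeze-dry.
3. Make particles and discs, including fluorescein-labeled pilots from both lots.
4. Leach for 48 hours at 37 °C in 55 mM citrate in phosphate-buffered saline, then rinse.
5. Compare images of the pilots' centers before and after leaching. If the short-chain signal persists, leach longer and check chain length.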